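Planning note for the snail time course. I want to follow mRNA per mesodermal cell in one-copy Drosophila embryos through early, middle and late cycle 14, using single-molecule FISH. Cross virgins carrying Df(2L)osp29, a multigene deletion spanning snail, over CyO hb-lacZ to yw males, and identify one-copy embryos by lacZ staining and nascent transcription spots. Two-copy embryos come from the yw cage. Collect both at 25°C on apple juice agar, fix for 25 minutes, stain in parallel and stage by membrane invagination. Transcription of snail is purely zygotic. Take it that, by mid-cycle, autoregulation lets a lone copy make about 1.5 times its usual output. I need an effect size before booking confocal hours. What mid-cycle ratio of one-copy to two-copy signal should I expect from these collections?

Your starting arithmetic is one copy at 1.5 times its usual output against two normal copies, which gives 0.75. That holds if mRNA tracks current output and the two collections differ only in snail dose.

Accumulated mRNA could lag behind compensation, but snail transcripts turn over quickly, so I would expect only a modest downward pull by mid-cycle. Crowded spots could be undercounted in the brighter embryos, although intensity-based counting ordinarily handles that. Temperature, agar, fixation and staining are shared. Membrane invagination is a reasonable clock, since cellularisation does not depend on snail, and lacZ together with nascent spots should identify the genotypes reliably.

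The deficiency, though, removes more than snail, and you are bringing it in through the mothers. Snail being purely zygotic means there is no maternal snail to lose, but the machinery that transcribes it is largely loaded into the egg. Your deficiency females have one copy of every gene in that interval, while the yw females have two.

Suppose you measured a ratio of 0.9. You could credit strong autoregulation, or weaker autoregulation in eggs that favour snail expression, and these two collections could not tell you which. Maternal genotype and snail dose change together, so imaging more embryos would only sharpen an ambiguous number. Your 1.5-fold figure describes the response to dose alone and cannot by itself predict this comparison.

That is as far as logic takes you, since half a maternal dose might raise expression, lower it or do nothing. It is an empirical matter that mothers carrying this particular deficiency raise snail expression in their one-copy embryos, to nearly the wild-type level. A deleted gene acting in oogenesis is suspected, but the balancer could also contribute.

Expect a ratio close to 1 from the cross you describe, and do not budget for 0.75 with it. Set up yw virgins with Df(2L)osp29 over CyO hb-lacZ males instead, keeping the yw cage as your reference. The mothers then match, and you can reasonably size the confocal booking for a 25% reduction. Run a small collection in your original direction in parallel to see how far the two disagree, and take your compensation estimate from the paternal cross.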